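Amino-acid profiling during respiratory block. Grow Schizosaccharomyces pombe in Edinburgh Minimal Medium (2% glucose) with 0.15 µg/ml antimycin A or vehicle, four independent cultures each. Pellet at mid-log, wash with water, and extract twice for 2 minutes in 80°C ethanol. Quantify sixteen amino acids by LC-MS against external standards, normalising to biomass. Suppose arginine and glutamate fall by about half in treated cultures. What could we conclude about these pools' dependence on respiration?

We could conclude that, in glucose minimal medium, S. pombe needs a working respiratory chain to maintain its normal arginine and glutamate pools, even though it can obtain most of its ATP by fermentation.

The result makes biochemical sense. Antimycin A blocks complex III, which hinders the reoxidation of mitochondrial NADH and restricts the TCA cycle reactions that supply 2-oxoglutarate. That is the carbon skeleton of glutamate, and glutamate is the precursor of ornithine and hence arginine. The medium supplies no amino acids, so the cells have to make both.

Washing in water could lose some free amino acids, but both groups receive the same wash and extraction, and a shared proportional loss cancels in the comparison. To produce this result, antimycin would have to make cells lose about half of these pools during a brief wash, which is unlikely for intact, growing yeast. General leakage or an error in biomass would also tend to shift the other fourteen amino acids, which are measured in the same extracts. A twofold change is well above ordinary LC-MS variation, and four reasonably consistent cultures per group are enough to resolve it.

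These measurements describe pool sizes, so reduced synthesis from 2-oxoglutarate is the likely explanation, without being directly measured. The finding itself is that blocking respiration roughly halves the free arginine and glutamate held per unit of biomass.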